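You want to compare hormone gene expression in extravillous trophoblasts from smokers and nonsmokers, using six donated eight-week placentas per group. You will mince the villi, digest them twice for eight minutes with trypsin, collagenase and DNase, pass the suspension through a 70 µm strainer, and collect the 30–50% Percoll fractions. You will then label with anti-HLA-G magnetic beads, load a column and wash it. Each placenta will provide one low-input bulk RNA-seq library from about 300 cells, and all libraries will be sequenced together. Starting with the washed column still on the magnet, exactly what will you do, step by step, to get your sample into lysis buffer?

The labelled cells are held by the magnetic field, so the column must come off the magnet before we flush them out. It is tempting then to count the eluate and lyse a volume containing 300 cells, but first consider what else that volume would hold.

Villi are covered in syncytiotrophoblast, the placenta's main hormone-producing tissue, which breaks into fragments during mincing and digestion. Many can pass a 70 µm strainer, some can share the Percoll fractions, and a few may lodge in the column despite washing. At 95% purity, our sample would include about fifteen unwanted objects. If just three were fragments carrying a hundred times as much of a CGB transcript as an extravillous cell, they would roughly double its measured level. Smoking could also change how the syncytium fragments, so six placentas per group would not necessarily average this away, and sequencing together would not correct it.

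A second column would reduce carryover, but could retain fragments stuck to labelled cells. Nor could we easily subtract contamination afterwards, since hormone genes are themselves among its main markers. Fortunately, 300 cells are few enough to pick by eye in roughly half an hour, and keeping them cold limits expression changes. A rinse also dilutes free RNA, while the tiny beads can stay attached.

Remove the column from the magnet and plunge cold buffer through into a tube. Pellet gently, resuspend and place in a chilled dish. Under a microscope, blind to smoking status, micropipette 300 intact, single, mononuclear cells, avoiding fragments and clumps. Rinse them through fresh PBS, transfer in minimal volume into lysis buffer, mix and freeze at −80 °C. Syncytial carryover is an unproven risk, but I am fairly confident it justifies picking.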